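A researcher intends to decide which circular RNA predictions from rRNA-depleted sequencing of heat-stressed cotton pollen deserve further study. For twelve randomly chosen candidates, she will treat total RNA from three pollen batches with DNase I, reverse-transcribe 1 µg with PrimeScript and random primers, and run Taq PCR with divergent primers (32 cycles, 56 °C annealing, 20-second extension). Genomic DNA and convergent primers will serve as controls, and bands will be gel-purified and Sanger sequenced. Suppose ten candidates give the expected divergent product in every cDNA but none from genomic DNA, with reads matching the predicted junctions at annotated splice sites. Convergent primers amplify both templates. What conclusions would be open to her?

The telling detail is that the sequenced junctions fall at annotated splice sites. Divergent primers can give a product from linear RNA if reverse transcriptase switches templates or PCR forms a chimera, and a genomic DNA control would not expose either event. With no RNase R treatment in the plan, it is reasonable to ask whether that happened here.

Such artefacts, however, generally arise at short stretches of shared sequence, and the copying enzymes do not recognise splice sites. To explain these results, they would have to join a splice donor precisely to an upstream acceptor, in ten different candidates and in all three pollen batches, each time reproducing the junction predicted by sequencing. An individual candidate with repeats at its exon boundaries might do this, but it is a very unlikely explanation for the set. Back-splicing accounts for the pattern readily.

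The controls deal with a DNA origin. Convergent primers show that the genomic DNA can be amplified, so its failure to give divergent products argues against rearrangements or tandem duplications. DNase treatment further limits DNA carry-over.

She can therefore conclude that ten of the twelve candidates have reproducible back-splice junctions in heat-stressed pollen and are well-supported circular RNAs that deserve further study. Because she chose them at random, the result also suggests that most predictions on her list are sound. The observed rate is 83%, although with only twelve tested, the 95% interval runs from roughly 50% to 98%. The two failures remain unconfirmed and may simply be scarce or poorly amplified.

She can take the ten forward, with RNase R resistance, full-length sequence and expression in stressed versus unstressed pollen forming the natural next stage of characterisation.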